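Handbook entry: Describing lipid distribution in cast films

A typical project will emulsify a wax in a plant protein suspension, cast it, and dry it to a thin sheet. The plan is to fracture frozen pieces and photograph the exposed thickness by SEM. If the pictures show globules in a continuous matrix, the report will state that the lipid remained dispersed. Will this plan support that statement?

The usual approach equates an unlayered fracture with dispersion, but fracture SEM can miss layers. Pea protein films with candelilla wax appear unlayered this way and show three layers in stained sections. This occurs with coarse, slowly dried emulsions containing undissolved protein and no added emulsifier. In other formulations, treat it as a risk to check.

1. Stain the lipid with Sudan Red III before emulsification, so that it can be traced. Cast a lipid-free control to reveal bands unrelated to lipid.
2. Mark the air side for orientation, cut both films alike, and look for bands by differential interference contrast at 200×.
3. Judge evenly thick sections in bright field, because a band need not be lipid. Extra redness suggests enrichment, while its absence points to settled protein or an edge effect.
4. For supporting evidence, compare several surface areas with the control by SEM. Seek porous patches above at 1000× and irregular particles below at 2500×.

Claim dispersion when staining is even and neither face looks coated. Report probable enrichment at a redder edge. With fracture images alone, write "no separate layers were resolved."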